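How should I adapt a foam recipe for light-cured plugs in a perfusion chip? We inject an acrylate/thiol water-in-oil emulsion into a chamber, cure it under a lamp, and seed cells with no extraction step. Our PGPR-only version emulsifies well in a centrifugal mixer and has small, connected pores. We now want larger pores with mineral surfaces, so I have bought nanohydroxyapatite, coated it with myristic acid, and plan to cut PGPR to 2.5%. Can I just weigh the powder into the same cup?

The telling detail is that particles will now share the interface with very little surfactant, which makes the order of addition matter. Premixed PGPR can stop a stable emulsion from forming, probably by altering how the particles wet. Adding it to the finished emulsion keeps things stable, but may give closed pores that you cannot perfuse. Put it in just before the last water portion, when most particles should be anchored and new interface is still to be made.

1. Use monomers of about 6–7 cP and sieved particles near 50 nm. Aim for a coating of 17–38 µmol/m², calculated as fractional thermogravimetric loss at 200–600 °C divided by the product of the acid's molar mass and the powder's specific surface area.
2. Disperse initiator and 8.5 wt% particles in the monomers, without PGPR and away from light. Your mixer is fine here, at 2,500 rpm for 2.5 minutes.
3. Dilute the PGPR, at 2.5 wt% of monomer, in an equal mass of thiol taken from the recipe.
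4. Measure 1% w/v calcium chloride solution to make 68% of the total volume, and split it into thirds.
5. Incorporate two portions, one at a time, in 25-second bursts by hand or on a slow reciprocating shaker. The centrifugal mixer may not emulsify this version.
6. Add the diluted PGPR, then the last portion. Shake until uniform, inject and cure.
7. Look for windows in fractured plugs by electron microscopy, stain surface mineral with alizarin red, and test cells on unextracted plugs.

The evidence for this timing is qualitative and comes from a redox-cured system, and experience elsewhere is mixed. Because you photocure, compare early, intermediate and final addition at one dose before filling chips. Then keep the most open formulation your cells tolerate.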